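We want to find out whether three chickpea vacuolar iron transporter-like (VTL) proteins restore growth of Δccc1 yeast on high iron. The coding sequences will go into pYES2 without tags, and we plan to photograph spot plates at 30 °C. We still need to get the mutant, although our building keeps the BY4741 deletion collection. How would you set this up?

You will be judging a protein by the growth of a borrowed host, and you have yet to pick that host. Growth reflects the whole genome, so two strains missing the same gene can respond differently to its replacement, and a modest benefit in one may be invisible in the other.

Which strain serves best has to be learned by experience. Plant VTLs that partly rescue Δccc1 in DY150, a W303 derivative, can give no rescue in BY4741. The evidence is slim and the cause unknown, but the handy collection could lead you to discard a working chickpea transporter.

Start with DY150 Δccc1 and its wild-type parent, even if you must write to another laboratory for them. Include both with empty vector, plus the mutant expressing Arabidopsis VIT1 and, if possible, a VTL known to complement. Spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4, and score against the empty-vector mutant. If you try BY4741 while waiting, repeat every negative in DY150 before interpreting it.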